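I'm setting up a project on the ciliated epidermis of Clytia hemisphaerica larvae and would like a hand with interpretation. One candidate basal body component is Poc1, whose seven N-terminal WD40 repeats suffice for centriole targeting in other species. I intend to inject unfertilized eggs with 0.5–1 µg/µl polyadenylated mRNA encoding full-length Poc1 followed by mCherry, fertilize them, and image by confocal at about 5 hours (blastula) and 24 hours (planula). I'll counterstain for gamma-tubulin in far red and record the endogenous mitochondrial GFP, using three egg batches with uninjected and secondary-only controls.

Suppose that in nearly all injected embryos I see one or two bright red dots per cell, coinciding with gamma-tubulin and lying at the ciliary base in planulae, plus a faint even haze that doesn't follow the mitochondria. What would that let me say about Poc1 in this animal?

My first question is whether the red dots could come from something other than mCherry. Mitochondrial GFP or autofluorescence would also be present in uninjected siblings, and the pattern doesn't follow the mitochondria. Cross-talk with the gamma-tubulin stain matters more, because it would manufacture perfect overlap. However, uninjected embryos stained for gamma-tubulin would show any leakage into red, and injected secondary-only embryos would show the reverse. At matched stages and settings those comparisons are fair, and with sequential scanning I'd expect far too little leakage to produce bright dots.

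Next I ask what doesn't cancel. Injected embryos carry both extra Poc1 and a fluorescent tag, while uninjected ones carry neither, so could I be seeing aggregates or the tag's own preference? Aggregates can gather near centrosomes, but I'd expect variable sizes and numbers, with strays elsewhere. To mislead me, they would have to form just one or two dots per cell, at gamma-tubulin foci, at both stages and across batches. That is unlikely. Free mCherry is generally diffuse, so an mCherry-only injection would be a tidy confirmation, but I wouldn't expect it to change the reading. The faint haze fits surplus unbound fusion protein, and a C-terminal tag sits away from the WD40 region expected to do the targeting.

I would therefore say that Clytia Poc1, expressed as an mCherry fusion, localizes to centrosomes in the blastula and to basal bodies in the ciliated planula epidermis, which strongly supports its being a conserved centriolar component. I would stop short of claiming that it is required for centriole or cilium formation, that its WD40 repeats suffice here, or that I have resolved its position within the centriole. The distribution of the native protein would need an antibody or a knock-in to confirm.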